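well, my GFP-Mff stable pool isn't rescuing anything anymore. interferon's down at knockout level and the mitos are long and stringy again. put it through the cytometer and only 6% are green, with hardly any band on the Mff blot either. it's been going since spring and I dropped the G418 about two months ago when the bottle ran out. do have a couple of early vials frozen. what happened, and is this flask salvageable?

Your pool has most likely been overtaken by cells that lost or silenced the construct once the G418 was gone. At 6% green it's essentially a knockout culture again, which explains the blot, the stringy mitochondria and the interferon. You could probably salvage it, but I'd thaw an early vial.

- Order G418, thaw just one vial, and restart selection after a day or two at your original dose. If that's unknown, run a kill curve on untransfected knockouts across roughly 200 to 1,000 µg/ml.
- Check GFP, the Mff band and interferon rescue beside parental and knockout cells. If the pool is mixed, sort low to moderate expressers, since excess Mff fragments mitochondria.
- Freeze about ten vials as soon as it passes, including a mycoplasma test.

Keep the old flask until the thaw is growing. If you need it, sort the green cells and expand them under G418. Drug alone may disappoint because cells can stay resistant while silencing GFP-Mff, and the survivors may represent only a few clones, so revalidate the rescue.

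From then on, check the green percentage every couple of weeks and rethaw every six to eight. If it slides even under selection, remake the line with lentiviral GFP-Mff linked to the resistance gene by an IRES.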